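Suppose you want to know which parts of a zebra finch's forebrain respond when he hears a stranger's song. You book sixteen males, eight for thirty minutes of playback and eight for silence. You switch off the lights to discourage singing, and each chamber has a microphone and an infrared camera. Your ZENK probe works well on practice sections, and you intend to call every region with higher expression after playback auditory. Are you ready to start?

You probably need more birds, because your map must come from those that sit still. Song can set half or more of them hopping, even in darkness. Hopping itself induces ZENK around the song nuclei, so your comparison would label movement areas auditory.

First, pilot the playback on camera and find the fraction p that stay awake, silent and still. To keep n birds, test n/p. If p is one half, eight listeners will cost you sixteen. That half rests on little evidence, so trust your own pilot.

Next, have someone blind to treatment count hops, steps and wing movements during the session and the hour before. Those counts decide who gets in. There is no validated cutoff, so set one from resting controls before seeing any sections, and apply it to both groups. Report exclusions, since calm birds may be less responsive.

Process the movers separately, and measure song nuclei apart from their surroundings. Where still listeners exceed still controls, say hearing-responsive. Where only movers show induction, say movement-associated.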